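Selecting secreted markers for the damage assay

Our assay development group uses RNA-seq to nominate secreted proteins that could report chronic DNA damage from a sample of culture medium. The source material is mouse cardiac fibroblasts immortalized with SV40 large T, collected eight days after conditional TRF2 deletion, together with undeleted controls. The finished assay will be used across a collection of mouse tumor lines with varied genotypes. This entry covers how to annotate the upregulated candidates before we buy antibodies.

A hasty report would label every candidate p53-independent because it rose in a large T line. We could then buy antibodies for markers that fail in tumors lacking p53. Large T inhibits the protein without eliminating the gene, and severe, lasting telomere damage can still induce its targets. Expect them among the strongest candidates.

1. Record the source line's Trp53 status. Enter "inhibited" unless genetic loss is documented, because the two states lead to different predictions.
2. Verify depletion of TRF2 and RAP1, and set up a colony assay. Deleted cells should cease dividing, so colonies warn of escapers that could dilute the expression changes.
3. Analyze the whole transcriptome before filtering for secretion. That filter discards Cdkn1a and Mdm2, two of the most useful clues to what is driving the response.
4. Test the ranked list against the Hallmark p53 set and a senescence set. Predict positive p53 enrichment, and require agreement among several targets, since Cdkn1a can respond to other signals.
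5. Measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR relative to undeleted cells. The expectation rests on limited fibroblast evidence and supplies no dependable fold change for this line.
6. Flag known p53 targets as possibly dependent on p53. Gdf15 deserves particular attention because its product is secreted and will pass our filter. Mark the other candidates as untested for dependence.
7. Repeat the induction in matched Trp53 knockout cells before calling any marker independent. Enrichment shows that a pathway appears engaged, but cannot establish what an individual gene requires.
8. Review the pathway results before blaming large T for an absent candidate. Partial suppression is possible, so retest important absences in primary fibroblasts.
9. Validate the finalists in the intended tumor lines. Other cell types, human cells and milder exposures may respond differently.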